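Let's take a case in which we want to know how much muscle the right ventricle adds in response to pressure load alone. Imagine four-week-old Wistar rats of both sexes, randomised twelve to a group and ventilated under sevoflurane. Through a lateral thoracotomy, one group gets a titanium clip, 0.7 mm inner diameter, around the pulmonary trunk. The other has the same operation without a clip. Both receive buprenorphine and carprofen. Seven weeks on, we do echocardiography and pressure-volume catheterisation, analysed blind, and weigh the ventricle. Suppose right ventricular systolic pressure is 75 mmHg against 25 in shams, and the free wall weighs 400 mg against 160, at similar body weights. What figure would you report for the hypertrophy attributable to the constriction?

Let's put the groups side by side and ask what differs besides the constriction. Both have anaesthesia, ventilation, thoracotomy, analgesia and seven weeks of growth. Final body weights are similar, so with a comparable sex mix, those contributions should cancel. Only one group carries titanium, but a local reaction around the trunk could hardly add hundreds of milligrams to the free wall.

Could banding remodel the small lung arteries and add a second load? We draw the clip and mark the high pressure upstream of it. The lung vessels sit downstream, seeing normal or reduced pressure and flow, so they lack the usual stimulus for obstructive thickening. To matter, their resistance would have to become appreciable beside that of a 0.7 mm opening, which is unlikely. Even then, the ventricle would experience it as pressure load.

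We should also ask whether a milligram means the same thing in both groups, since overloaded walls gain collagen. If fibrous tissue rose from roughly 3% to 10%, it would account for about 35 mg of the gain. Most would still be muscle, and ventricular hypertrophy measured by weight conventionally includes that interstitial growth.

So we subtract 160 from 400 and report 240 mg of added right ventricular free wall attributable to the constriction. That is a 150% increase, or 2.5 times sham, at seven weeks, accompanying a threefold systolic pressure.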